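A hasty reader would take a deep, crisply molded microchannel to mean good flow. In a water-softening film, however, much of that depth disappears during soaking and sealing, so only the bonded device gives a trustworthy measurement.

Similarly, a designed protein that resists heat may barely bind its target, possibly because its folded helices misplace the binding motif. Both objects pass an easy test of form before facing a harder test of use.

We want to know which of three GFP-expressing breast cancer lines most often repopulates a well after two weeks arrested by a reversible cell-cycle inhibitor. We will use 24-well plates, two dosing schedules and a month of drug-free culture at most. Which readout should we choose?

The tempting readout, live-cell staining, is another test of form.

- Green, dye-excluding cells match the molded channel and folded protein.
- Repeated division matches flow and binding.

Staining could therefore overpredict repopulation and single out the wrong line.

In Leishmania, quiescent cells can look viable after even a reversible inhibitor yet mostly fail to regrow, inverting the order of lines for unknown reasons. For these cancer cells, that is a possibility to check. Wash independent wells for every line and schedule, include vehicle controls, and record absolute viable counts. Inspect weekly and use the fraction regrown at one month, with a binomial interval, as your readout. Confirm positives by passage, and don't count stained but static wells as recoveries in waiting.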